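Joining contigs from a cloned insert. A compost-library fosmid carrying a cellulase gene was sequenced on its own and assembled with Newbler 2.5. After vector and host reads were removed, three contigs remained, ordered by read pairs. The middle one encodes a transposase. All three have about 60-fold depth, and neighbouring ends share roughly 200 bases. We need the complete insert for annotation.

1. Use an ordinary end-to-end overlap merge. Repeat tips need trimming when reads from several loci collapse into a contig ending in one locus's flank. This transposase has the same depth as its neighbours in a clone sequenced alone, indicating one copy and no other locus to contribute a tip.
2. Align neighbouring ends in the paired-read order, requiring agreement through both tips, because true overlaps here should be complete.
3. Merge with the shared bases counted once to avoid duplication.
4. Remap the pairs to confirm even coverage and correct spacing.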